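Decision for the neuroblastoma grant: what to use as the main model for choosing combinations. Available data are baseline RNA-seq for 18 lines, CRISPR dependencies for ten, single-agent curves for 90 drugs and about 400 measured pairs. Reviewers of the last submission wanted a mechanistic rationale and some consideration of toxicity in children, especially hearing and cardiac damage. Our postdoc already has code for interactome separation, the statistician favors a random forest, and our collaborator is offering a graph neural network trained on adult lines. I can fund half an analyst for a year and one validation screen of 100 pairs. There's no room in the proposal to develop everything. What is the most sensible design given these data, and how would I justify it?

I'd make the random forest the main model, since 400 measured pairs can support it. Use a compact feature set: single-agent responses, target pathway expression, CRISPR dependencies where available and your postdoc's separation score. These supply testable mechanistic hypotheses. Skip the neural network, whose transfer from adult lines you can't afford to establish.

Validate by holding out whole drugs and lines, because random splits flatter performance. Benchmark against elastic net, and switch if it does as well.

Handle toxicity as a separate filter using pediatric ototoxicity and cardiotoxicity evidence, with cardiomyocyte and zebrafish hair cell assays for finalists if affordable. Keep separation out of this filter, since synergistic pairs can lie closer to both disease and cardiotoxicity genes, and penalizing closeness could discard good candidates.

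Spend the screen on roughly 60 top predictions, 20 uncertain pairs and 20 random ones, so you can show reviewers a prespecified test of enrichment over chance.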